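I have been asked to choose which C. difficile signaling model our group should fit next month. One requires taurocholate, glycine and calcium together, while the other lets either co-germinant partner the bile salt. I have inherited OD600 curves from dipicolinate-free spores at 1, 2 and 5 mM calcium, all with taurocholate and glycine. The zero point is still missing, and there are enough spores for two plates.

That zero decides the model, so I will use ordinary buffer with no calcium added. Chelating it could falsely favor three obligatory signals, since spores seem to need micromolar calcium just to carry out germination.

Depletion gets the second plate. I will scan 0–50 µM EGTA, closely around 2–10 µM, then test the lowest blocking dose with and without equimolar CaCl2, beside untreated and calcium-only wells. If calcium rescues but does nothing alone, I will model a separate permissive requirement, noting that a cofactor role is only inferred.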